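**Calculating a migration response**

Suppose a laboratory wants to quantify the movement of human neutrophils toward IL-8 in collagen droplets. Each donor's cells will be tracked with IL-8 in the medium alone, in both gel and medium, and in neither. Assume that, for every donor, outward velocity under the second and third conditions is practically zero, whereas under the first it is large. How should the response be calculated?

Use the ordinary control subtraction. For each cell, divide the change in distance from the droplet center by the time tracked. Average these velocities within each condition, using the same frame interval and analysis window. Then calculate, for each donor:

Response = outward velocity with IL-8 in medium alone − outward velocity with IL-8 in both compartments.

This calculation needs more care when the uniform control moves appreciably relative to the gradient response. Neutrophils in collagen droplets can drift slightly outward despite equal attractant inside and outside, and subtracting that drift could conceal weak chemotaxis. Whether it represents a real response to adsorbed attractant or a bias unrelated to gradients has not been settled.

In this example, the drift is measured in the same cells and is negligible beside the response in every donor. Removing it leaves the answer essentially unchanged, whatever its origin. There is consequently no need for droplets with a reversed gradient or for competing estimates. Report the mean subtracted response and its variation among donors, and conclude that the cells chemotax toward IL-8.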